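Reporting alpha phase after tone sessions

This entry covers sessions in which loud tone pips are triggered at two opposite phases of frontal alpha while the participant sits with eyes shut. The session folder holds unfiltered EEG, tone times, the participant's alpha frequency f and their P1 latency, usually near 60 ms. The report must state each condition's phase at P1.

A quick zero-phase analysis can show both conditions nearly aligned at P1 despite correct onset phases, wrongly suggesting failed targeting.

1. End each raw window at P1, because later evoked activity probably causes the collapse by leaking backward.
2. Fourier transform, zero negative frequencies and double positive ones, to obtain the analytic spectrum.
3. Multiply by a causal 0.75f to 1.25f band-pass response, to limit endpoint distortion.
4. Invert and report the last angle, noting that lag makes it largely reflect prestimulus alpha.
5. Judge targeting from windows ending at onset, because these exclude the response.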